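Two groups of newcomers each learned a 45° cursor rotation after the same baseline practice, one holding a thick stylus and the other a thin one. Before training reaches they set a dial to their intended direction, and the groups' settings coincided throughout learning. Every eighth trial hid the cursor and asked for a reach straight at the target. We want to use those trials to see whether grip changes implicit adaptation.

A probe reach contains implicit adaptation plus whatever fraction λ of the strategy people fail to drop:

probe ≈ implicit + λ × aim.

With similar switching in both groups, subtraction gives

Δprobe ≈ Δimplicit + λ × Δaim.

The last term misleads when one condition involves more aiming, as when a remembered strategy returns early in a second exposure and imitates implicit savings. Here the dial settings coincide, so Δaim ≈ 0 and Δprobe ≈ Δimplicit. Go ahead and average each person's baseline-corrected probe angles, then compare the groups with a two-sided test.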